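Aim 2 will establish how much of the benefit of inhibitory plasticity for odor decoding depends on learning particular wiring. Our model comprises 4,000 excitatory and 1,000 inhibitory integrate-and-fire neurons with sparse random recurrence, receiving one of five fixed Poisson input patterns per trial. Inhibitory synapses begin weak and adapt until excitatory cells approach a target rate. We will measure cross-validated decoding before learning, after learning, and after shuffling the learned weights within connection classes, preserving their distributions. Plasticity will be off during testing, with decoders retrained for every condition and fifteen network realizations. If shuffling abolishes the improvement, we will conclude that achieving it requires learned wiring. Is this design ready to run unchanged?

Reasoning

Several ordinary problems are already covered. Freezing plasticity prevents adaptation during testing, retraining the decoders avoids penalizing a changed code, and cross-validation with fifteen realizations should give a reasonable estimate of each difference. The remaining question is what the shuffle actually does.

It is intended to remove learned structure while preserving the weights, but it also turns those weights into a source of random imbalance. In a sparse random network, cells receive different amounts of excitation, and learning adjusts each cell's inhibition to compensate. The resulting weight distribution may be broad. After shuffling, a weakly driven cell can receive strong inhibition while a strongly driven cell receives too little. Some cells may fall silent and others fire excessively, even though the overall distribution is unchanged. The shuffled network could thus perform worse than one whose inhibitory weights were never individually tuned.

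The starting network cannot settle this, because its inhibition is weak. Learning increases overall inhibition as well as arranging it, and the increase alone could improve decoding by reducing runaway activity and shared fluctuations. It is therefore plausible that uniform, sufficiently strong inhibition would deliver much of the benefit, while the shuffle would erase it by adding harmful variability. The proposed result would then appear even though learned wiring was unnecessary. Whether that happens depends on the parameters, but the logical gap is certain.

The design needs one addition before it runs. Include a network with the same connections and uniform weights within each plastic class, scaled on separate trials to match the learned network's mean excitatory rate, and decode it identically. If it recovers the improvement, learned wiring is not required, whatever the shuffle shows. Any remaining advantage of the learned network estimates the contribution of individually tuned weights beyond overall inhibitory strength.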